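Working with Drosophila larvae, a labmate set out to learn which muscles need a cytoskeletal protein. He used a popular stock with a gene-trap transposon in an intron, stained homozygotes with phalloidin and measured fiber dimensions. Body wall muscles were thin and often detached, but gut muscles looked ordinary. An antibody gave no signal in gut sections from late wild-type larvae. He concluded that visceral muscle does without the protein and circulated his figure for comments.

The figure shows that body wall muscle is sensitive to this insertion, but it leaves the gut's requirement open. An intronic trap preserves the coding exons, so transcripts that skip the cassette can still make normal protein. If gut muscle needs less protein, or skips the cassette more often, it can look perfect while the body wall falls apart. The stock's popularity and severity do not rule this out.

He should repeat the measurement in animals that cannot make the protein.

First, he should obtain or generate a germline deletion that breaks the coding sequence early in all isoforms, and confirm its boundaries. He should backcross both alleles into one background for about five generations, then keep them over a balancer that can be scored in larvae.

Next, he should intercross deletion carriers, expecting a quarter of the zygotes to be homozygous. A western blot with a validated antibody must confirm protein loss. In flies, he also needs to consider maternal protein, which can support early muscle development.

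Then comes the test that matters most. He should measure both muscle types in deletion, trap and wild-type animals at the same stage, treating heterozygotes as their own group. If the deletion damages gut muscle, the selectivity came from the allele. If the alleles agree on every readout, the trap remains usable. Any difference only implies leakage, so he should also look directly for correctly spliced RNA and full-length protein in trap homozygotes.

The blank stain needs its own check, because one plane at one late stage can miss localized or transient protein. He should image an endogenously tagged version in whole guts from embryogenesis onward.

Finally, to learn which cells supply the protein, he should place a conditional allele over the deletion and remove it from candidate tissues separately and jointly, comparing with deletion heterozygotes and nulls.

Until then, the legend should read, "This insertion produced no detectable gut muscle defect."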